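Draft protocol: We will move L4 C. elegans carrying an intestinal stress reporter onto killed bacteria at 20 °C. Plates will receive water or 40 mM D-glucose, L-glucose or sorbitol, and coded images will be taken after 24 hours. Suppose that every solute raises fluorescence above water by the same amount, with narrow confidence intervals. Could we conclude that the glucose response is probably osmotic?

Comments: You would be explaining away a treatment because a control reproduces it. That misleads when the control has an unrecognized activity and nothing independent exposes it. L-glucose can do this: it retains glucose's reactivity and lowers a neuronal insulin reporter, so, used alone, it makes a nonosmotic response look osmotic.

Your inference, however, doesn't rest on L-glucose alone. Sorbitol supplies the same molarity without being a reducing sugar, and a response peculiar to glucose would leave it near water. If it matches both glucoses, osmolarity is the likely cause, and the design needs no additions.

1. Run the four conditions in parallel as drafted.
2. Report each solute against water, and each glucose against sorbitol, with confidence intervals.
3. If the solutes agree as supposed, describe the response as probably osmotic.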